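In ancient DNA pedigrees, a parent and child can fall inside the full-sibling cluster when classified by k0, the fraction of the genome with no allele identical by descent (IBD). This happens with lcMLkin on intermediate-quality human data, even when both individuals have at least 500,000 SNPs and the other pairs cluster correctly. It is an exception, but accepting the call collapses two generations into one. Be alert whenever a sibling call rests on k0 alone and sex, age and uniparental markers allow either relationship. The cause is unknown. Genotype errors that mimic unshared DNA are one possibility, and a problem peculiar to one sample, such as slight contamination, is another.

1. Before assigning generations, check how sharing runs along the chromosomes. For individuals with at least 500,000 SNPs on the 1240k panel, impute each separately with GLIMPSE and run ancIBD on all pairs. Plot the number of segments longer than 12 cM against their summed length. Parent and child share nearly the whole autosomal genome in roughly one long segment per chromosome, whereas siblings share about three quarters, in more pieces. This is a workable way to catch a misplaced pair, though that does not establish that it is more accurate than k0 overall.

2. For uncertain pairs, plot the pairwise mismatch rate in 1 Mb windows, for example with BREADR, which needs no imputation. Parent and child stay near their average, whereas siblings vary more because they share zero, one or two copies in different stretches. Compare with secure pairs of both types at similar coverage, smoothing if noisy, and look for supposed siblings with a flat profile.

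3. If both checks contradict k0, try their relationship in the tree first, treating it as a working choice. Combine it with age at death, sex and uniparental markers, and confirm that it predicts each person's sharing with other relatives.

The problem is known in data averaging roughly 1× depth across samples. Whether it persists at high depth or with other k0 estimators is uncertain, as is how well the checks resolve it in other datasets, especially below 500,000 SNPs, where only the mismatch plot applies. In those settings, still check any call that decides a generation. Keep calls that agree with the sharing along the chromosomes and with other relatives. If doubt remains, report a first-degree relationship of unresolved type.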